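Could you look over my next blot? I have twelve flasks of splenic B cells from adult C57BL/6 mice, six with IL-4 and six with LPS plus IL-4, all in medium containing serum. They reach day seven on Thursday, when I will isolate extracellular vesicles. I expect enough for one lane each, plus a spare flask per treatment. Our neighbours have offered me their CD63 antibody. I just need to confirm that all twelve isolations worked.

Please get an antibody against mouse CD9 before Thursday. CD63 could make your IL-4 isolations look like six failures even if you do everything correctly.

The stimulus changes which tetraspanins show up in these vesicles. At day seven, IL-4 by itself gives dependable CD9 but no dependable CD63 or CD81. LPS brings CD81 up strongly, and CD63 becomes strong when LPS and IL-4 are combined. CD9 is therefore the only one of the three that can judge both of your groups fairly.

Here is how I would proceed.

1. Spin each supernatant at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the liquid each time. Collect the vesicles at 118,000 × g for 70 minutes.
2. Carry an equal volume of unused complete medium through those spins, since your serum may supply some CD9.
3. Use the two spare flasks to test the antibody. If the real samples cannot provide about 10 µg each, dilute the spares to find the smallest detectable load.
4. Run the samples in non-reducing SDS buffer next to the medium control and a B-cell lysate. Confirm loading by Ponceau staining.
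5. Divide the membrane at about 50 kDa. Look for CD9 at 22–27 kDa below the cut and calnexin, for debris, near 90 kDa above it.
6. Count an isolation as successful if CD9 clearly exceeds the medium control and calnexin is undetectable, provided the lysate shows calnexin.
7. Should CD9 be missing, verify detection with a known positive sample before discarding anything.

Don't skip the spares, because this advice rests on a small body of qualitative evidence. Even the strong CD63 after activation may partly reflect a reporter transgene. If you do try the borrowed antibody, an empty IL-4 lane should not change your verdict.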